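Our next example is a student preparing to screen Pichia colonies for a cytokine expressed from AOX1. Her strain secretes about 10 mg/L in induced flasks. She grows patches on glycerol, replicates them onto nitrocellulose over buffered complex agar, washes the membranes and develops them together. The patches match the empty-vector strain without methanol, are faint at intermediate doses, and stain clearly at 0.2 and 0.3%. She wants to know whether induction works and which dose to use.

When would we distrust a plate series like this? We would worry with a gram-per-liter producer, whose uninduced output may be enough to saturate the stain and make every dose look alike. But her strain makes about a hundredth of that, and its methanol-free patches sit at background. The assay plainly has room to show an increase. She can therefore read the series just as it appears: methanol induces production, and 0.2–0.3% gives a clear signal. She should pick a dose in that range and start screening.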